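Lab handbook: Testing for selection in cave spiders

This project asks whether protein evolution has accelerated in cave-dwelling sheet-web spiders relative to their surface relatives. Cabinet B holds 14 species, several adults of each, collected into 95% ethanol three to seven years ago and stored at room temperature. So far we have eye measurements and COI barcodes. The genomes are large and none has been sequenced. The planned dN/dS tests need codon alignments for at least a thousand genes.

1. Try RNA from the cabinet specimens before recollecting or sequencing DNA. Dehydration probably slows its decay, so BUSCO recovery near 90% and thousands of shared single-copy genes are realistic. Shotgun DNA reads would be mostly noncoding.
2. Pilot a few spiders, including the oldest, because the failure rate is unknown. Reserve vouchers, since extraction consumes the animal.
3. Blot each whole spider, grind it over liquid nitrogen, and extract with 900 µl of TRIzol. Add 8 µl of glycogen to carry scarce RNA.
4. Choose extracts by their full Bioanalyzer Pico traces, because a natural 28S break distorts integrity scores.
5. Amplify cDNA with a low-input protocol to get enough for Nextera XT libraries. Select 500–700 bp and sequence 250 bp paired ends.
6. Assemble with Trinity, which needs only overlapping fragments. Collapse redundancy with CD-HIT at 90%, predict coding regions, and assign arachnid orthologs with HaMStR at an E-value below 1e-20.
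7. Remove prey and microbial transcripts, and count complete and fragmented BUSCOs separately, because foreign or partial genes weaken selection tests.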